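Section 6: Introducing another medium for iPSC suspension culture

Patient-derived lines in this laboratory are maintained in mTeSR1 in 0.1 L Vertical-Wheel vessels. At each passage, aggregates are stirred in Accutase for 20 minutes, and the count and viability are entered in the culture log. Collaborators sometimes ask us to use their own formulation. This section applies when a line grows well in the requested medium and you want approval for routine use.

1. Run an expendable vessel beside an mTeSR1 control. A different medium can cost half the harvest while viability passes, because lysed and DNA-trapped cells escape counting.
2. Draw 3 mL at 40–60 rpm, with all aggregates suspended, and log the remaining volume. Settling would bias the sample.
3. Pellet it and digest in 1 mL Accutase for 20 minutes at 37°C. Flick at five-minute intervals and triturate only afterward, so that this reference experiences little shear.
4. Count three times and divide the mean by three, because you concentrated the sample.
5. Harvest, then compute 100% × total harvested cells / (reference density × remaining volume). Compare this with replicate mTeSR1 harvests. This is the deciding number, because it exposes missing cells.
6. If it is low, examine stirring before digestion time, since both samples had equal time in enzyme. Shear remains a hypothesis, so verify any gentler procedure by remeasuring recovery.
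7. Seek approval only after three serial vessel passages with steady recovery, expansion, and morphology, because good initial growth may not last.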